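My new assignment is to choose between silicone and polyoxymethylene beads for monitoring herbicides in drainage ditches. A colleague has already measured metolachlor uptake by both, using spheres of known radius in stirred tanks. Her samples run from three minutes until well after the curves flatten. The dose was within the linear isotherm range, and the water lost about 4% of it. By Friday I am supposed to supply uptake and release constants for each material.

The natural first move is to fit q = qe[1 − exp(−kt)] and accept it if the error is small. But fresh beads take up solute especially quickly while their internal diffusion layers are forming, and that phase can deliver half the load. The equation can follow it only by raising k, sometimes about tenfold, and the plot may still look respectable. Taking a ratio won't rescue me, since each polymer has its own bias and the order could flip.

Her design gives me what I need: early points, a plateau, linear partitioning and depletion under 10%.

First I'll fit q = qe − (qe − q0)exp(−kt) with the plateau qe, intercept q0 and k all free. I must delete the (0,0) row. The beads did start clean, but q0 represents the rapid early load, and leaving that row in would bring back much of the bias.

Next I'll fit the early phase explicitly, integrating this numerically from q(0) = 0:

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)]

Here r0 is the initial rate and τ is the relaxation time. I'll keep all four parameters positive, borrow qe and k from the first fit, and restart at several τ values with r0 ≈ q0/τ.

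Then I'll compare errors, early residuals and agreement between restarts. The explicit model wins if it reliably clears systematic misfit. If the fast phase finished before her first sample, I'll keep the free intercept. The ordinary fit is acceptable if q0 is negligible and the constants agree. An unresolved choice means reporting the range.

For Friday I'll tabulate τ, the release constant k, K = qe/Cw and the uptake constant ku = K·k, with uptake and water concentration Cw both per unit mass.

This approach has had little independent validation. Assuming internal diffusion controls uptake, I'll check that the layer thickness δ = akτ/3 is well below the radius a, and compare D = δ²/τ with independently measured diffusion coefficients.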